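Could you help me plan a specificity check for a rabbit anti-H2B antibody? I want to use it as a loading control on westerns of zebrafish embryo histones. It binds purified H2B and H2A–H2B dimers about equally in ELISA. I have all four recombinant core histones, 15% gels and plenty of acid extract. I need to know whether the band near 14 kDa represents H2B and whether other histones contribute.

Load matched amounts of H2A, H2B, H3 and H4 in separate lanes beside your embryo extract. That comparison tells you directly whether another core histone cross-reacts.

Single-protein lanes can miss the target when binding requires a partner, as it does for the nanobody chromatibody, which recognizes H2A–H2B but neither histone alone. Your antibody already binds H2B by itself, so you have no need for a dimer lane or an overlay.

Start with about 0.5 µg of each histone, transfer to a 0.2 µm membrane, and stain for total protein to verify transfer. Block and probe under the conditions you intend to use routinely. Include a strip with secondary antibody alone. Run a twofold dilution series of extract as well, since an abundant histone can easily saturate the signal.

If H2B is the only purified histone detected and the extract band runs at the expected position, accept it as H2B. Use the antibody as your loading control within the range where signal is proportional to the amount loaded.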